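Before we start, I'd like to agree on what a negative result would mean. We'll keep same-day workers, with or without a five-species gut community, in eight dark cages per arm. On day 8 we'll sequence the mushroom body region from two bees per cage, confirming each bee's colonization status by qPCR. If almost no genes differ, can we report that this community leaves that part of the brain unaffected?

Most readers would ask whether colonization failed, but your qPCR will settle that for every bee. My concern is that you have standardized age without measuring maturity. When subjects of equal age sit on either side of a major physiological change, the differences between them enter the analysis as noise. A modest effect can vanish in it, or be cancelled by an unlucky imbalance.

For workers, that change is from nurse-like to forager-like, and some have made it by day 8 even in a dark cup. Its signature is especially strong around the mushroom bodies and central complex, and it can span around ten times as many brain genes as a microbiota effect. Your short gene list could therefore lead you to dismiss a real response.

Establish each bee's state before committing brains to sequencing. Randomly collect several extra per cage, weigh bodies and guts, and have someone blind to treatment score the hypopharyngeal glands. Classify the bees by cuticular hydrocarbons against nurses and returning pollen foragers from the source hives, confirming that the forager-like class is lighter and has smaller glands. Test for a treatment effect on state with a binomial mixed model. If there is one, sample randomly and present adjusted and unadjusted analyses. If there isn't, match states across arms, which should improve sensitivity, although that hasn't been directly tested. Then fit treatment, state and batch, with cage nested in colony as random effects.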